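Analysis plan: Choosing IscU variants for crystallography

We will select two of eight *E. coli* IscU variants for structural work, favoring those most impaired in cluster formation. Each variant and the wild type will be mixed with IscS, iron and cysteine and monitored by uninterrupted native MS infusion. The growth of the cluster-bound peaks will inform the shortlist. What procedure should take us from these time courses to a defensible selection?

Infusion data describe catalysis in the spray buffer, and customary ammonium acetate inhibits this reaction. Even wild type could look impaired, obscuring real defects.

Before ranking anything, we will compare wild-type assembly anaerobically at 456 nm in acetate, ammonium formate and Tris/NaCl, holding concentrations constant at pH 8.0. We will retain acetate if it equals Tris/NaCl, and adopt 200 mM formate if that clearly surpasses acetate. If both fall equally short, we will exchange timed Tris/NaCl samples into acetate. We will shortlist variants whose MS and optical trends both show impairment.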